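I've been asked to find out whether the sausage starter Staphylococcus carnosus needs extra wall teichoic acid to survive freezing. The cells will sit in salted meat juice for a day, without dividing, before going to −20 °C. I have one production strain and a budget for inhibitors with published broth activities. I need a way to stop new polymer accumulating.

All my information on these compounds comes from conditions that my cells won't be in. Organisms often give way in artificial settings to things they otherwise withstand. I remember that field-resistant wheat can fail against bunt, a fungal disease, when raised indoors, probably because of the long cold treatment. If broth is similarly misleading, my treated cells could keep gaining polymer, and I'd report that it doesn't matter without ever having tested it.

I don't know that this happens in meat juice. But non-dividing S. aureus in serum retains elevated D-alanylated teichoic acid despite 128 µg/ml targocil, an export inhibitor, while first-step inhibitors stop the increase. With no explanation available, I can't assume which will work here.

I'll try targocil and tunicamycin at 128 µg/ml and tarocin A1 at 64 µg/ml, separately, in the juice. After checking counts, I'll measure polymer and D-alanine against broth-grown and juice-only cells. Only treatments that abolish a measurable rise will go on to freezing.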